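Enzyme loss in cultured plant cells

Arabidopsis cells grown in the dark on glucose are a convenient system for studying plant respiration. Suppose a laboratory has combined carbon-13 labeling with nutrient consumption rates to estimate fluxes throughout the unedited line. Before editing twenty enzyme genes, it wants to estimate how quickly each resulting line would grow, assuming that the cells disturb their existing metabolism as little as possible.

The customary calculation, MOMA, minimizes summed absolute or squared flux changes, and both sums depend on notation. Doubling a reaction's coefficients halves its flux and makes it cheaper to alter. Chemically identical models can therefore disagree even on which genes are essential.

Minimization of Metabolites Balance avoids this by comparing turnovers, in which the scale cancels. First express reversible reactions as nonnegative pairs in the matrix S and the reference w. Calculate the turnover of every internal metabolite, cofactors included, as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Then minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0 and the flux bounds, with the edited reactions closed. Holding that optimum, settle ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| wherever wᵢ is nonzero. The biomass flux gives growth.

Confirm that growth is unique at the optimum and survives rescaling of reactions along with their bounds and references. Exclude simultaneous forward and backward flow, and try other references that fit the labeling. Scale independence is proven, but accuracy in plant cells needs checking against known mutants.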